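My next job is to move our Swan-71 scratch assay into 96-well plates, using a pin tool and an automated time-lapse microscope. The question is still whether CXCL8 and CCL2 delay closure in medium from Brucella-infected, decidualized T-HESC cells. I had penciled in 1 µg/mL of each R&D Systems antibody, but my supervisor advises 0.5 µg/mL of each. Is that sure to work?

Yes, for scratch closure with these cells, media and antibodies, the pair at 0.5 µg/mL each restores migration. My penciled dose gives no rescue and slows control cells too, so I could have wrongly cleared both chemokines. Loss of a baseline that the cells need is the probable reason, though it has not been demonstrated.

What I cannot promise is that the best dose carries over exactly to a new plate format. I have plenty of wells, so I will run both doses, paired and singly, in infected-cell and control media. Antibody-free wells and isotypes at matching totals will go on the same plate.

The antibodies get 1 hour in the medium beforehand and stay in for 18 hours of imaging. I will analyze a frame from before the control wounds close, and my yardstick will be the control without antibody, since catching up with a slowed control proves nothing.

If even the lower dose slows the control without rescuing, I will dilute further. If it restores closure with a quiet isotype, 0.5 µg/mL each goes into our protocol.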